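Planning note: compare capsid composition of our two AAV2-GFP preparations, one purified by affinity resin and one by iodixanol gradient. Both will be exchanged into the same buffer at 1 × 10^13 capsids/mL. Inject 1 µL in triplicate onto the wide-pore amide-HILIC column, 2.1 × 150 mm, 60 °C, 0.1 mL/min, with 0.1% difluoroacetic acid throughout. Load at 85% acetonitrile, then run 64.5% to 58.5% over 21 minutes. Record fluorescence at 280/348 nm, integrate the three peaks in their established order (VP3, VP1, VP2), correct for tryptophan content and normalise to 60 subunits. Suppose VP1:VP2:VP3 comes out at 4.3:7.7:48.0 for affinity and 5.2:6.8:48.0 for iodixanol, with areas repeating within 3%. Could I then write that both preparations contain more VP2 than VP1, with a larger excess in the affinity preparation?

The VP2 to VP1 ratios would be about 1.8 and 1.3, a difference too large to blame comfortably on 3% repeatability. Matching buffer and concentration makes unequal injection effects unlikely, and we have corrected for VP1's extra tryptophans. Any remaining response bias should affect both preparations similarly. Nor should we reject the result for departing from 5:5:50, since that is only an approximate average.

What we have not established is that each peak contains only its named protein. The elution order locates the main forms, but HILIC also responds to modifications. Phosphorylation or oxidation can increase retention, and VP1 elutes just before VP2, so modified VP1 could be counted as VP2. Fluorescence cannot distinguish them, and the error would repeat in every injection.

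Do the numbers give us reason to take that seriously? VP3 is 48.0 in both preparations, and the whole difference is 0.9 subunits traded between neighbouring peaks. Normalisation forces the remainder to total 12 once VP3 is 48, but it does not force VP3 to agree. The pattern fits signal moving between those peaks, although it also fits purification recovering different capsid populations.

Could we still keep the weaker claim that both contain more VP2? In the iodixanol sample, reassigning just 0.8 subunits gives equality, which is roughly an eighth of the VP2 peak before allowing for the tryptophan difference. A modest hidden VP1 population could therefore remove that excess, and a larger one in the affinity sample could explain the contrast. Coelution is only a risk, but it bears on both halves of the sentence.

I am confident that these areas alone do not justify it. We should report apparent ratios from fluorescence, and obtain intact mass spectra across the VP1 and VP2 peaks of both preparations before claiming a difference in composition.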